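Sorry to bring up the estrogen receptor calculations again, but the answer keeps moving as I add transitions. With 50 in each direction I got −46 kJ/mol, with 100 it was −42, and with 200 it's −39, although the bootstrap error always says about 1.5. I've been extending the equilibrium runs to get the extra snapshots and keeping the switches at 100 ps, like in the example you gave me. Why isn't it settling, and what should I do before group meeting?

Most likely the 100 ps switches are too fast for this system, so that example setting needs lengthening. When forward and reverse work distributions barely overlap, the estimate depends on rare low-work transitions and keeps shifting as you collect more. The bootstrap only resamples values you already have, so it misses that bias.

The other real possibility is that the end states are still relaxing. Your extra snapshots come from later in the runs, so a slow change in ligand pose, pocket water or helix 12 would also move the answer.

You can separate these today without new simulations. Plot the forward and sign-reversed backward work histograms for each leg, then compare estimates from four consecutive blocks of 50 with many random subsets of 50. If the histograms barely meet and random subsets average near −46, it's sampling bias from fast switching. If the subsets average near −39 while consecutive blocks trend, the end states are drifting. You may have both.

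For poor overlap, stop adding 100 ps switches and run about 50 each way at 500 ps, from snapshots spread over your existing trajectories. That costs little more than your current 200, and probably only the complex leg needs it. Go to 1 or 2 ns if the gap remains. For drift, find what moved, discard the unsettled portion and run three independent replicas of at least 20 ns per end state. If this is an absolute binding calculation, also check that the restraints hold the decoupled ligand in place and whether water entering the empty pocket obstructs reinsertion. Should nanosecond switches still fail, move to lambda windows with replica exchange.

For group meeting, show the three estimates, the histograms and the block comparison, plus any longer switches that have finished. Call −39 kJ/mol provisional and leave off the ±1.5, since the value has already moved by 7. And there's no need to apologise, as this was exactly the right check to make.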